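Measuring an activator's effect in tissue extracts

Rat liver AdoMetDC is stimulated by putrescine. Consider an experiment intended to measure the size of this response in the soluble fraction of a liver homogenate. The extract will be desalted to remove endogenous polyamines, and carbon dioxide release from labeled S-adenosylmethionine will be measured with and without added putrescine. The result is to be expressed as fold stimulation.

Adding activator and substrate together assumes that the response is complete as soon as measurement begins. Purified Trypanosoma brucei AdoMetDC gives reason to examine that assumption. It is described as reaching full activity with putrescine after 2 h at 37°C, with no change in basal activity over that period. An immediate assay of that enzyme thus risks understating stimulation. Whether liver extract behaves similarly has to be tested, particularly as its proteases could make a long incubation harmful.

Begin by dividing one desalted extract, in its usual assay buffer, among four sets of replicate tubes. Add putrescine to two sets and buffer to the others. The 4 mM used for the trypanosome enzyme is a reasonable trial concentration. Hold one set of each kind at 37°C for 2 h, and warm the remaining two just long enough to reach that temperature.

Start all reactions with a single substrate concentration well below Km, since a change in catalytic efficiency may be invisible at saturation. Keep the reactions short, so that the assay does not itself become a long incubation. Subtract extract-free blanks, and inspect the individual rates before calculating any ratio.

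Look first at the tubes lacking putrescine. If their activity falls with time, repeat the test with a shorter incubation. Losing half the basal rate would double the apparent stimulation even if the stimulated rate never changed.

Once the baseline holds, turn to the tubes containing putrescine. A higher rate after waiting means that the incubation is useful, although any proportional rise common to both conditions cannot be assigned to putrescine. Always calculate stimulation from tubes of equal age, and report their time and temperature.

For the liver experiment, adopt preincubation of both arms if it increases activity with putrescine while preserving the baseline. If it brings no increase, proceed with the brief warm-up.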